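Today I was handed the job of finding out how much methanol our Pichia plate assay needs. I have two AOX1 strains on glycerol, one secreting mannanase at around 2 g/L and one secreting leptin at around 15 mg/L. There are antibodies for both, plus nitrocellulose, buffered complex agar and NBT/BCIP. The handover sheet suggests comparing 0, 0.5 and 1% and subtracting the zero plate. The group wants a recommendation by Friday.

Before subtracting anything, I need to ask what the zero plate contains. Once off glycerol, the mannanase strain will probably express a little, and a little of its output collected for hours could saturate the stain. I might subtract dark from equally dark and conclude that methanol does nothing. I will get an empty-vector strain to define background.

Leptin is where I can hope to see a gradient, probably between 0.05 and 0.2%, which the suggested doses skip entirely. I will run all three strains at 0, 0.01, 0.03, 0.05, 0.1, 0.2, 0.3 and 1%, with the zero plates in another incubator. I will wash the cells off and use one fixed development time per antigen. My recommendation will be the lowest dose that gives solid leptin patches.

The support for full uninduced staining is slim, so I am treating it as a prediction. If mannanase does look identical everywhere, I will check a dilution series of supernatants from equally dense cultures on a Western before saying anything about expression.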